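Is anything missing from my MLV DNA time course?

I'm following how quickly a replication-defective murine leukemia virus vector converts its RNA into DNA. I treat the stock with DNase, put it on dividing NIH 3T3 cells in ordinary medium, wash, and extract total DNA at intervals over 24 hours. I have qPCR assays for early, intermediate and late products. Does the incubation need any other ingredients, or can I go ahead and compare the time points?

You can go ahead. Extra ingredients become an issue when MLV particles are opened with melittin in a cell-free reaction, where you have to supply every small molecule yourself. Under those conditions, dNTPs and the core stabilizer IP6 may yield little long DNA until you include millimolar ribonucleotide, for instance ATP or CTP at 6.7 mM.

Your vector is entering living cells. Their cytoplasm already provides millimolar ATP, the other ribonucleotides, dNTPs and IP6, so there is no reason to add any of these to the medium.

Run each target against a standard curve and normalize to a host gene to account for DNA input, remembering that cell numbers will rise over the day. Include untransduced cells and a time-zero harvest. Also carry a heat-inactivated vector or AZT-treated culture through the experiment, so that you can tell new synthesis from leftover plasmid. Then plot each product against time. Early DNA should rise before late DNA, and you can interpret the curves as you normally would.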